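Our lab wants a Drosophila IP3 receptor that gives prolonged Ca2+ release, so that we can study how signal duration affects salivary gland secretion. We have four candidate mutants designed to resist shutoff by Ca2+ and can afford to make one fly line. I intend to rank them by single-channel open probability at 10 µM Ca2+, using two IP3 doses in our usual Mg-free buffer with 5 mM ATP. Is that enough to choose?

That screen could discard your best candidate. In human type 1 receptors, saturating free ATP can make weakened inhibition look entirely normal, and a second IP3 dose offers no protection. The evidence is limited to one site, so check whether the fly channel shares this behavior.

First measure the wild-type fly receptor's ATP EC50 at fixed IP3 and submaximally activating Ca2+. Run your main screen near that value. For human type 1, 100 µM is suitable, but your receptor's affinity may differ.

Next, map wild-type activity from 0.05 to 300 µM free Ca2+, extending upward if necessary. Lower ATP can shift the curve rightward, leaving your proposed 10 µM near the peak. Compare candidates mainly where wild type is clearly shutting down.

Repeat with 5 mM ATP to test for masking. Buffer Ca2+ with a chelator and measure it in both recipes, because ATP binds it.

Choose a mutant that activates normally, remains more active at high Ca2+ and stays shut without IP3. Verify prolonged release in cells with matched expression before making flies.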